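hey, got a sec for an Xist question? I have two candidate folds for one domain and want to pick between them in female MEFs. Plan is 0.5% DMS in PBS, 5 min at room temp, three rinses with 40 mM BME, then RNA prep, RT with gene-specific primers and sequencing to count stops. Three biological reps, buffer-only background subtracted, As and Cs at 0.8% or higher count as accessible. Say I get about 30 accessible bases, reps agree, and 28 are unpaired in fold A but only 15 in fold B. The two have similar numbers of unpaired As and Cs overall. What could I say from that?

The first thing I'd work out is the dose, since heavy methylation could open the RNA and create the accessibility you're measuring. At 0.5%, DMS is roughly 50 mM. It vastly exceeds the RNA, and hydrolysis shouldn't exhaust it in five minutes at room temperature. If your accessible bases score roughly 1–2%, thirty of them amount to 0.3–0.6 hits per domain, plus some from weaker sites. Most molecules therefore carry no more than about one hit there, and each site is far from saturation. For damage to dictate the pattern, a first hit would have to refold the domain consistently, with later hits supplying most of the signal. That is unlikely at this level. A somewhat different dose would move borderline bases across your 0.8% cutoff, but wouldn't systematically favour one fold.

I also wondered about the quench, because 40 mM BME is less than the starting DMS concentration. But you remove the labelling solution first. If roughly 5% stays behind, an equal-volume rinse gives about a fifteenfold thiol excess, and two more rinses follow. Little DMS should remain to label RNA during extraction.

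Then there is the comparison itself. Fold A accommodates 93% of your accessible bases and fold B 50%, and their similar numbers of unpaired As and Cs mean A isn't winning just by being more open. B has to explain fifteen reactive bases that it calls paired, whereas A's two could easily be fraying helix ends. Bound proteins can hide unpaired bases, but that matters little when you're scoring the reactive ones.

You could say that the in-cell DMS data strongly favour fold A over fold B in these MEFs. That doesn't prove every pair in A or exclude a minority conformation, but I'd take A as the working model and show the reactivities on both folds, highlighting where they disagree.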